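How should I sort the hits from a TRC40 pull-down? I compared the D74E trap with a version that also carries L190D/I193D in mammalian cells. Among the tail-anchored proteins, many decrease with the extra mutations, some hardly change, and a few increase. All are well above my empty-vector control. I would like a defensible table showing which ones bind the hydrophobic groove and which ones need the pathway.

Keep the unchanged and increased hits for now. Adding negative charges can change what the groove accepts, so discarding everything that still binds may cost you real clients.

1. Read each transmembrane segment. Average Kyte–Doolittle hydropathy around or above 2.05, the value for Sec61β, favors trapping, although there are exceptions. Separately, mark any central histidine. Golgins with this feature stay on the aspartate mutant. Whether lysine or arginine in a client does the same is untested.

2. Add the opposite-charge bait, D74E/L190K/I193K. This is the key experiment for your persistent hits. Express it alongside empty vector, wild type and your two traps, then immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker.

3. Divide each client signal by its bait signal, and compare that ratio with D74E. Confirm changes in either direction by blotting, because even ordinary clients can look borderline by mass spectrometry.

4. Read the two groove mutants together. Loss with aspartates supports conventional groove binding. Persistence with aspartates and loss with lysines points to charge-sensitive groove binding. Persistence or gain with both points to a different interaction, perhaps chaperoning.

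5. Check localization by immunofluorescence. Trapped clients turn diffuse, and digitonin washout tests whether they are cytosolic. Ordinary clients should regain at least some normal localization with the aspartate mutant, whereas retained ones may stay diffuse.

6. Fill in your pathway column independently by depleting TRC40 and WRB together and measuring client levels. Trapping without a decrease suggests backup routes, while a decrease without trapping may reflect indirect effects or scarce precursor. Do not use this column to predict retention, since clients with backups can still need the groove to be trapped.

The charge explanation is tentative and rests on a few related golgins with overexpressed bait. Substitute the histidine to test it, and remember that co-purification does not prove a targeting intermediate.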